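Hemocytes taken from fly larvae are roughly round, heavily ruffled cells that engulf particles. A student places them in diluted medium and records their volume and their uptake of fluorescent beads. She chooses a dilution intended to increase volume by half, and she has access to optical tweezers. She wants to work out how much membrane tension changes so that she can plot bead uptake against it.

Converting swelling directly into stretch ignores membrane stored in ruffles. Volume scales as radius cubed and area as radius squared, so A/A₀ = (V/V₀)^(2/3), here about 1.3. If ruffles readily supply that 30%, tension T barely changes. Tether force follows F = 2π√(2κT), so at fixed bending rigidity κ, T/T₀ = (F/F₀)². She should therefore measure force on the same cells before and after dilution, against an isotonic sham. Neither swelling nor altered uptake can replace this check, especially as the supporting evidence concerns neutrophil-like cells and laboratories report differing results.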